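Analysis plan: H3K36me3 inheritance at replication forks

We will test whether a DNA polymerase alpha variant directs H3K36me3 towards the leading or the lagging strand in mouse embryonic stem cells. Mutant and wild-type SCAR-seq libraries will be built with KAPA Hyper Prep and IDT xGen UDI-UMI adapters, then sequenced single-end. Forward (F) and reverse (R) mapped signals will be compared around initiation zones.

The conventional choice is to interpret (F − R)/(F + R) directly. However, these libraries appear to read out the complement of nascent DNA, which would reverse our answer in every replicate alike.

We will therefore process MCM2-2A H4K20me2, a known leading-biased control in these cells, identically and uncorrected. Correct orientation gives negative scores left of initiation zones and positive scores on the right. If we see the reverse, we will first try multiplying this workflow's scores by −1, exactly once. Strand labels will follow when the control shows its expected pattern.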